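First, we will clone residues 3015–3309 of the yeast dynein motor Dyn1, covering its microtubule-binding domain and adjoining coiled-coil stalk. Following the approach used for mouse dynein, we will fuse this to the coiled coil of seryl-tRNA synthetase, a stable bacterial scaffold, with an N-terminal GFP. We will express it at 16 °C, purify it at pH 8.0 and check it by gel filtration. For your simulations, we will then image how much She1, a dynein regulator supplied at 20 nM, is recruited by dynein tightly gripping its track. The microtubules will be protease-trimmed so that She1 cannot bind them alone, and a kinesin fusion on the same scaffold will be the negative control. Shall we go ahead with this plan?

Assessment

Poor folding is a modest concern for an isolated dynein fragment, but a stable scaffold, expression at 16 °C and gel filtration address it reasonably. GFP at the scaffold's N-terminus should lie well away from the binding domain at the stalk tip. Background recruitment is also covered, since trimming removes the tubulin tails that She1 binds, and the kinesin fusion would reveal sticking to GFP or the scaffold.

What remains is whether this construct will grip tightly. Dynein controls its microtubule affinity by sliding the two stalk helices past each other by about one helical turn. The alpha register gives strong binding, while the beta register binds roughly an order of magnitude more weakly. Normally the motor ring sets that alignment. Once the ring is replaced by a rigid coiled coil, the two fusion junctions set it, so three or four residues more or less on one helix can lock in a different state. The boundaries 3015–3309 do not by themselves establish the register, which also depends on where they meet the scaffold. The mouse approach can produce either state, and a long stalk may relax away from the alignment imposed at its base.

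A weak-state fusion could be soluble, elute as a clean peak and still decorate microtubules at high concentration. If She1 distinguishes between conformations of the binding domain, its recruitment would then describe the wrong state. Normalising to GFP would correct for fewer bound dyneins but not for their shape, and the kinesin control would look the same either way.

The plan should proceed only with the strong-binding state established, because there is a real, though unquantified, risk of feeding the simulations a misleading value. The design question is then how to hold the tip in that state when the stalk between it and the scaffold can slip. Removing the intervening stalk or tying its helices together are both plausible, but reasoning stops short of saying which boundaries work. What follows was found experimentally. Yeast 3015–3309 binds weakly and can partly hide a partner interaction, and even an alpha-register native stalk needs a disulfide to reach full grip. The globular domain mounted straight onto the scaffold's helices binds tightly, which a simple microtubule titration will show.

So change the construct before going ahead. Place Dyn1 3097–3220 between 23 residues of the synthetase's outgoing helix and 29 of its return helix, with no flexible linkers, keeping the GFP, purification and kinesin control. Confirm roughly micromolar microtubule affinity first, and express She1 recruitment per bound dynein. I am fairly confident in this choice, though support comes from few constructs and any She1 contact with the stalk would be lost.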